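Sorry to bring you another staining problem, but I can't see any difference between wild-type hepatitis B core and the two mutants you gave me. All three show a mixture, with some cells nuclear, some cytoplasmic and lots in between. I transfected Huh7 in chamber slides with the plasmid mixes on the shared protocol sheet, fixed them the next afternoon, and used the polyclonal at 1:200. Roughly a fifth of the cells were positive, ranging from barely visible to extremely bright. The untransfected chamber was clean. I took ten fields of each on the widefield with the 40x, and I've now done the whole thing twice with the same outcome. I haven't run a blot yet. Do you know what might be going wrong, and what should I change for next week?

My best bet is that cell-to-cell variation in expression is hiding the difference. Core localization depends on how much a cell makes and for how long, so a mixture is normal, and mutants may only shift the proportions. Your clean negative suggests the staining is fine.

Start with your existing images. Measure background-subtracted nuclear and cytoplasmic intensity per cell, exclude saturated cells, and plot the ratio against overall brightness. If the constructs separate at matched brightness, you mainly need better scoring.

The next suspect is timing, since wild type can itself be quite nuclear after one day. Next week, fix at 24, 48 and 72 hours, using both the usual core plasmid amount and a quarter of it. Make up total DNA with empty vector, and seed so the late wells stay subconfluent. Check that the sheet's mixes differ only in the core construct. If they include polymerase plasmid, start it below one-fifth of the core plasmid mass at both doses and add a chamber without it, since excess polymerase tends to hold core in the cytoplasm and could blur a subtle difference.

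Widefield haze also makes cells look mixed, so use a confocal if you can. Choose fields by DAPI, keep exposure fixed, and score at least 100 positive cells per condition blind.

Run the blot alongside to compare expression. If everything still overlaps, sequence the preps and try a second antibody, since core antibodies differ in how well they see capsids and unassembled protein. After that, I'd accept that these mutants may resemble wild type under these conditions.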